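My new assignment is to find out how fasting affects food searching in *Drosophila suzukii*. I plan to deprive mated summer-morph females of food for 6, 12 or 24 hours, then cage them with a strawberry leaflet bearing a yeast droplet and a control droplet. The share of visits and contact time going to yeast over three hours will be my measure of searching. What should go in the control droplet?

Most people would reach for water, then swap in agar on finding that water dries within 90 minutes. But that swap changes the measurement. Starved laboratory females make at least five times as many visits to agar as to water and spend upwards of ten times as long there. In summer morphs, yeast doesn't clearly outdo agar, so hungry flies could look indifferent to food.

I don't know whether fasting length alters agar's pull, so I'll check at each duration. That means about eight cages apiece of yeast versus agar, yeast versus water, and agar versus water, with 20 µl droplets and the water kept topped up. I'll use 12% agar, after confirming without flies that it stays intact for three hours. I won't subtract an agar background, since those visits depend on the other droplet.

If the blanks match, replenished water will be my control. If agar leads and changes my reading of the yeast response, I'll present the fasting curve against each blank and try an inert bead to see whether any object will do.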